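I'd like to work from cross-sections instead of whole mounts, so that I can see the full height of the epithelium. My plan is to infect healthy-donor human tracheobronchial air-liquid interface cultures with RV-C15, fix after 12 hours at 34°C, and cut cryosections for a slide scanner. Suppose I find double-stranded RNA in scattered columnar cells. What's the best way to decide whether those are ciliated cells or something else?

Most people would stain acetylated α-tubulin and call any cell with a bare apex non-ciliated. That undercounts the ciliated lineage here. RV-C15 replicates mainly in FOXJ1-positive cells in such cultures, and just a portion of those display a tuft. A side view cannot reveal a tuft that isn't there. The observation is visual and unquantified, and it isn't consistent from lab to lab, so test it on your sections as you score.

Stain infected and mock sections together for double-stranded RNA, FOXJ1, acetylated α-tubulin and DNA. Score cells whose nucleus and apex both lie in the section. Let nuclear FOXJ1 decide lineage, then note whether the same cell has a tuft. Don't read a bare apex as proof of injury, since FOXJ1 also appears in young cells before they grow cilia.

If many tufted infected cells lack FOXJ1, you'll need a different lineage marker. The expected result is mostly FOXJ1-positive infected cells, some with tufts and some without. Count both groups as ciliated lineage, and give the tuft tally its own column.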